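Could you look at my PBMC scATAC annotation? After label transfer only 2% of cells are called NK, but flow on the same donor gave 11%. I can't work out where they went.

My best bet is that they're labelled as effector or memory CD8 T cells. The two share much of their cytotoxic chromatin, and the gene activity scores used for label transfer separate them poorly.

Subcluster the NK and CD8 cells together with a fresh LSI, then plot pooled coverage for each subcluster. NK cells should be open at NCR1, KLRF1, SH2D1B and FCER1G, with little signal at CD8B or CD5. GNLY, NKG7 and CD247 won't settle it, and CD3E can be accessible in NK cells too. If a CD8 subcluster looks like NK and has NK as its runner-up prediction, relabel it as a group. In a CMV-positive donor, allow for adaptive NK cells, which lose FCER1G and look more like T cells.

If they aren't there, check whether you filtered them out. A prediction score cutoff preferentially removes cells whose scores are split between NK and CD8, or among NK subtypes, so sum the subtype scores before thresholding. Also cluster the cells removed by QC and doublet calling, and relax the responsible filter if a credible NK group appears.

Next, check that the percentages are comparable. Flow often reports NK cells as a fraction of lymphocytes, whereas your denominator includes monocytes, though that alone is unlikely to explain a fivefold gap. The gate should also exclude CD3-positive cells, since some T cells express CD56.

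The quickest way to choose among these is to compare T, B and NK fractions of lymphocytes in both assays. If T plus NK agrees and the excess sits specifically in CD8, mislabelling is likely. If the other types all rise proportionally, suspect loss, especially if flow used fresh blood and ATAC used a thawed vial. In that case, stain a sister vial after the same thaw.

If the subclusters remain ambiguous, map through the public 10x PBMC multiome dataset. Compare gene activity and peaks as its ATAC input on held-out multiome cells, since peaks retain distal sites but are sparser and can give more wrong calls.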